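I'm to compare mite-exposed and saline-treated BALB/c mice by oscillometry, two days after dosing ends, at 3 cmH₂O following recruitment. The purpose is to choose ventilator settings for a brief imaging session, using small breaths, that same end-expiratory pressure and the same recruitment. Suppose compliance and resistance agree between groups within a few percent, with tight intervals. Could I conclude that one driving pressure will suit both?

This is a null from a narrow probe, and those mislead when extended to conditions the probe never visited. Mite-exposed lungs can look only 3% less compliant by oscillometry while being about 35% less compliant over the full range from a degassed state, probably because the starting volume is then standardized. So I couldn't call these lungs normal.

But am I extending anything? Imaging will use small breaths from the same pressure, after the same recruitment. Those are the conditions that oscillometry describes, and the volume delivered depends on compliance and resistance there. How the lungs behave after being emptied and completely refilled doesn't enter the calculation.

I'll run oscillometry as planned. If the groups agree, I'll use one driving pressure and record that small-amplitude mechanics were similar at the imaging settings.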